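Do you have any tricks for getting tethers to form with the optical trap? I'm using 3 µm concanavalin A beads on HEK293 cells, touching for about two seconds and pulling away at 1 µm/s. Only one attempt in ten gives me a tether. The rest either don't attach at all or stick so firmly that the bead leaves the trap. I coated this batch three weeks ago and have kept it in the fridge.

I'd coat fresh beads and make the contact lighter and more reproducible. Getting both misses and firm sticking suggests variable contact area or uneven beads. Your pulling speed is reasonable.

1. Control contact by force as well as time. Approach slowly until you see about 5 to 10 pN, hold for half a second, then withdraw. If nothing attaches, lengthen the contact stepwise to a few seconds. Pressing harder recruits cytoskeleton-anchored glycoproteins, which hold the bead fast.
2. Compare fresh and old beads on the same dish, with about 20 attempts each. Three-week-old beads may be fine, but they can clump or lose activity. Include about 0.1 mM each of calcium and manganese in a phosphate-free storage buffer, since ConA needs both. If fresh beads mostly stick fast, try threefold and tenfold less ConA and block with BSA.
3. Rinse well and work in serum-free HEPES saline with calcium, because serum glycoproteins and high glucose compete for ConA. Take a new bead after every attachment, as used ones carry membrane.
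4. Check that the trap can overcome the initial force peak. Holding a tether usually takes only 10 to 40 pN, but starting one can take over 100 pN. Try a stiffness of 0.2 to 0.3 pN/nm if available. When the bead nears escape, pause for a few seconds, as the attachment often yields into a tether.
5. Pull from a smooth side of an isolated, well-attached cell, keeping the bead a couple of microns clear of the glass. Polylysine helps HEK293 cells stay put.

Some apparent misses may be successes, because tethers are usually invisible in brightfield. Move 5 to 10 µm away and switch off the trap, and a tethered bead will spring back towards the cell.

If ConA remains erratic, try plain carboxylated polystyrene beads, or streptavidin beads on cells lightly labelled with a biotin-PEG lipid, which largely avoids cytoskeletal anchoring.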